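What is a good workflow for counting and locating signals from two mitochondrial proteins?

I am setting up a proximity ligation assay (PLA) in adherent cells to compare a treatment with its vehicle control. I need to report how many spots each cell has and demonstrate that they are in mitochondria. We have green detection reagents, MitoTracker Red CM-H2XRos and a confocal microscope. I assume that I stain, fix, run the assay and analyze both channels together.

Use sister coverslips, leaving one unstained for counting and loading the other with MitoTracker for location and mitochondrial content. At 500 nM for 30 minutes, that dye can cost you PLA spots. Since uptake follows membrane potential, treated and control cells may not lose the same fraction.

Process both through the assay together. On the unstained coverslips, threshold whole-cell maximum projections uniformly against dye-free negative controls and calculate spots divided by nuclei. On the stained ones, examine overlap in single planes and measure mitochondrial volume, switching to immunofluorescence on extra coverslips if potential differs. When content changes, also give mean unstained counts divided by mean content.

Support for this effect is limited, and it is not established for lower doses, other dyes or other detection reagents. If you need both readouts from one cell, first image stained and unstained coverslips identically in every condition and calculate:

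Fractional loss = 1 − (stained spots per cell / unstained spots per cell).

Combine the readouts only if the loss is similar across conditions and small relative to your effect. Test a TOMM20 counterstain the same way.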